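Dear student,

At 37 °C, leftover DNA primers can pair through matches too weak to hold at 55 °C. Cool a copying reaction to digest them, and the polymerase Dpo4, still active, can extend those pairs into digestion-resistant products that were absent when copying ended.

Respiratory syncytial virus needs no enzyme to change. Within days in a refrigerator, most of its fusion protein can refold, so an antibody to the original shape finds little while another still detects the protein. Both preparations carry on after the experimenter considers them finished, which brings me to your proposal.

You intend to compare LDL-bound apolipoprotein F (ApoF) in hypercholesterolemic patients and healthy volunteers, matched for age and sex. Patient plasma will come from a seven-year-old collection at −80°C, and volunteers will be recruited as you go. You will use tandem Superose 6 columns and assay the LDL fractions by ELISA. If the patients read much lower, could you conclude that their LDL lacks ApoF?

Your LDL fractions resemble the shape-specific antibody, reporting only what survives in its initial state. ApoF gradually comes off LDL in the freezer, so the patients alone would have lost most of their signal. You would be attributing to disease what storage had done, and could even reverse the true difference.

As with the primers, a new species appears, but yours is useful. Released ApoF runs at about 96 kDa, and since the 470 kDa HDL-associated pool seems stable, you can assign the newcomer to LDL. Assay all fractions from before LDL until past albumin, and take the LDL peak plus the 96 kDa peak as your estimate, excluding the 470 kDa material. Call it a reconstruction, and obtain controls stored for a similar time before comparing groups.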